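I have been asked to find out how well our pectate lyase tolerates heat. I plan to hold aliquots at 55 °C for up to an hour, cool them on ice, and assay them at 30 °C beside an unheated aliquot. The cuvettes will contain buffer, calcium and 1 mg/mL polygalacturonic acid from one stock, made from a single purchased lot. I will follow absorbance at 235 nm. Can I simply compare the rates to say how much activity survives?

Each slope will come from the enzyme making unsaturated products as it cuts the polymer, so it reflects both the active enzyme present and the substrate I offer. That second dependence causes trouble when people rank different commercial pectins and read the order as a methylation preference. The products also differ in molecular weight, which can predict the rate better than methylation does. A preference seen in dilute substrate can also disappear in concentrated substrate, if Km differs much more than Vmax.

Does anything about my substrate change between cuvettes? They all get the same lot, from the same stock, at 1 mg/mL. Size, methylation and concentration are fixed, and only the heating time varies. Characterizing a panel of pectins would add nothing to this comparison.

I will take initial linear slopes in triplicate, subtract a blank without enzyme, and calculate remaining activity as 100 × heated rate / unheated rate. Then I will plot that percentage against time at 55 °C and report it with the assay conditions.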